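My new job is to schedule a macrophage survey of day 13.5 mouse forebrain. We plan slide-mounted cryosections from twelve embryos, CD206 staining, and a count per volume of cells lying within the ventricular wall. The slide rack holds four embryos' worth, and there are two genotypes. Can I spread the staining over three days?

Three runs mean three rounds of soaking and rinsing beside an open cavity. Liquid can carry off whatever is lightly stuck to an exposed face, and uneven losses could pass for biology. That happens to macrophages on the ventricular surface, which detach and collect on the glass even in cryosections. Counting those calls for thick vibratome slices re-embedded in agarose before staining.

But the loss requires a cell with nothing around it, and every cell I'm counting is enclosed by the wall. Ordinary cryosections will serve. I'll book three days, put two embryos of each genotype in every run, keep antibody and imaging settings constant, and treat each embryo as one replicate.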